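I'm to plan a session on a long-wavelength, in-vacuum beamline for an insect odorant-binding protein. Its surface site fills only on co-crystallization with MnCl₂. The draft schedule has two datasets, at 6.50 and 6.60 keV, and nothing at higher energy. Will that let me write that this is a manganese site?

That pair can establish manganese, but it can't exclude a mixture. Sites filled this way may hold zinc nobody added, and these energies can't excite zinc fluorescence. I'll request a spectrum at about 12 keV, on another beamline if necessary. If zinc shows, I'll add about 9.60 and 9.70 keV on the same crystal, and straddle any other detected metal's edge too. I need both energies because manganese also scatters there. Comparing commonly scaled maps, I'll name each metal whose edge makes the site's peak jump.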